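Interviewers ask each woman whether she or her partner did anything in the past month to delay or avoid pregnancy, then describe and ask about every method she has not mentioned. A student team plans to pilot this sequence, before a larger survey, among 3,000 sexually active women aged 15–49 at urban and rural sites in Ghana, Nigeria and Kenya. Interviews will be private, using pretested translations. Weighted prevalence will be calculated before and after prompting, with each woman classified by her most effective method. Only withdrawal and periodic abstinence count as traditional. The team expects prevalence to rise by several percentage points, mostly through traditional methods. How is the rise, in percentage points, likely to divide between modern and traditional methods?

Let's start with why the team's expectation is appealing. A woman who relies on withdrawal or avoids certain days may not think of that as doing anything until someone describes it. If such women are the main ones missed, prompting will raise prevalence by several points, mostly in the traditional column.

But could we get the same total rise another way? We'd only need women to leave out modern methods too. I doubt many forget an implant or an injection, although some may not count one received months ago as something done in the past month. And with only two methods counted as traditional, the modern column also takes in condoms, emergency pills, lactational amenorrhea and, if it's asked about separately, the Standard Days Method. Those are easy to omit for much the same reasons as withdrawal. Condoms may be occasional or thought of as protection against infection, an emergency pill is a single event, and breastfeeding hardly feels like contraception.

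Does the design rule that out? Privacy and good translations reduce embarrassment and confusion, but they don't bring an overlooked method to mind. Mentioning the partner helps, but it helps withdrawal as well as condoms. And every unmentioned method gets a prompt, so both columns have room to grow.

Then there's the classification, which only works in one direction. A pill user who adds withdrawal contributes nothing to traditional prevalence. A woman who first reports nothing, then acknowledges both withdrawal and condoms, counts as modern. And one who first reports periodic abstinence, then adds emergency pills, actually leaves the traditional column. So there could be plenty of new traditional mentions with only a modest net gain.

The starting sizes matter as well. Purely for illustration, if modern use starts at 35% and grows by a tenth, that's 3.5 points. If traditional use starts at 7% and grows by half, that's also 3.5 points. Traditional methods can be far more underreported without supplying most of the rise.

Findings on how much modern use prompting uncovers are mixed, and the exact split will depend on the method mix at these sites, but I wouldn't expect traditional methods to dominate. I'd expect both to rise, with modern methods contributing about half of the added percentage points or somewhat more, even though traditional use probably grows more in proportion.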